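Dear student,

People who image molecular tension reasonably expect a sensor with one attachment removed to give the lowest reading, since nothing should pull it. It can actually exceed the working sensor, possibly through unintended attachments, so subtracting it yields apparently negative tension. Calling something zero doesn't stop it having effects.

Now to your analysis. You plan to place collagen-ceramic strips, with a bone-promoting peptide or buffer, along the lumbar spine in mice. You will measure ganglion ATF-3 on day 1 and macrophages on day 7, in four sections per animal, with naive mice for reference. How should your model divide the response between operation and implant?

The obvious model makes the buffer strip your zero for implantation, just as the altered sensor was for force. Any activity it has would land in the surgical term, inflating that and shrinking the implant's. No statistical adjustment can separate two things that always occur together.

I suspect such activity because, in rats, collagen sponges with buffer alone can cause macrophages to gather in ganglia and nerves, probably without contact. Don't use ATF-3 as a stand-in for surgery's share: the operation alone can induce it just as strongly while gathering fewer macrophages. To learn whether your strips do likewise, add identically operated mice without one. Calculate macrophages per area for each animal, in ganglion and nerve, then fit three contrasts: surgery minus naive, buffer strip minus surgery, and peptide strip minus buffer strip.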